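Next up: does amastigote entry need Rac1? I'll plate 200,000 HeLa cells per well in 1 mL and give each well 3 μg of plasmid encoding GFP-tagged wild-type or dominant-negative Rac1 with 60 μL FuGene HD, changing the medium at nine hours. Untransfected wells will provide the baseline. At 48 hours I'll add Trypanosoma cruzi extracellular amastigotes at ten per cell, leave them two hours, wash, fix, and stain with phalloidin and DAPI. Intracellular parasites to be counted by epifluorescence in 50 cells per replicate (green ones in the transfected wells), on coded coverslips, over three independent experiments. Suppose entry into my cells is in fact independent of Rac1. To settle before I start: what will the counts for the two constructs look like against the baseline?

The two constructs should give similar counts, but both will probably fall below the untransfected baseline, even though Rac1 plays no part.

Could the transfection itself change uptake that much? At this dose, it could. I have 20 μL of FuGene per μg of DNA, against a usual ratio of about 3:1, and the reagent makes up roughly 6% of the medium for nine hours. That is likely to kill some cells and leave survivors stressed or rounded, with disturbed membranes and actin. I can't assume recovery by 48 hours, especially as the green cells are those that took up the complexes. Reduced entry is the likelier outcome, though its size is unpredictable. The baseline wells escape all this, so comparing dominant-negative with untransfected cells could falsely implicate Rac1.

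Before starting, I'll titrate the reagent around 9 μL per 3 μg and check viability and morphology. I'll also use identically transfected GFP-only cells as the baseline. If entry is independent of Rac1, both constructs should match those.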